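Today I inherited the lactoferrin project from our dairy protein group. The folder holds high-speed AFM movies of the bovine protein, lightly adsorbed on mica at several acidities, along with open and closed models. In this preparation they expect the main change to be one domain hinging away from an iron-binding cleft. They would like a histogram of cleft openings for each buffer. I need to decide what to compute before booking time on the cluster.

My instinct is to correlate frames with static renderings. But lightly adsorbed molecules shuffle between scan lines, so I could end up fitting torn edges and calling them cleft openings. Pinning down tip and tilt would not save me.

So I need training images that shuffle too. I'll cluster dynamics runs along the hinge motion and render thousands of snapshots with varying tips and poses, both cleanly and line by line. Each line gets a new Gaussian offset from the original pose. Standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane suit tethered particles. Mine may need more, so I'll overshoot the visible raggedness and add 0–0.3 nm noise.

I'll book a few GPU-days for a vision transformer that classifies and denoises, using a million min–max-scaled images and cross-entropy plus 100 × mean squared error. After classifying centered, zero-background crops, I'll orient only the assigned central structure against each denoised image.

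Since the evidence is largely synthetic, I'll test on withheld trajectories, merge indistinguishable bins and seek independent population estimates.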